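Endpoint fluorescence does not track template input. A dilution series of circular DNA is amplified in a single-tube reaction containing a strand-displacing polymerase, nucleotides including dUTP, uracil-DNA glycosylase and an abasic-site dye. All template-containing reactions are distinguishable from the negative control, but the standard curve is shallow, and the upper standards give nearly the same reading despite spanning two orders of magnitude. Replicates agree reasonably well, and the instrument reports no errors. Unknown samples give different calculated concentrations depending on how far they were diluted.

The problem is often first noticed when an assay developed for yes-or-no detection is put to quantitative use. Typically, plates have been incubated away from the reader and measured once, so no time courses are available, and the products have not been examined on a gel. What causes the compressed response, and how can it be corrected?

The reactions have most likely reached a plateau before being read. Once dye or nucleotides run out, fluorescence reflects the limiting reagent rather than the template, so high standards converge and unknowns give dilution-dependent answers.

The quickest check is to run the standards in the reader at 30 °C, measuring every two to five minutes. Curves that rise at different rates to the same ceiling confirm it. Quantify from the early slope or time to a threshold. If plates must be incubated elsewhere, choose a time when the top standard is still rising, stop the polymerase with excess EDTA and let UDG and dye finish before reading.

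To identify the limit, split a finished top standard. A rise with extra dye means the dye was exhausted, so use more or lower the dUTP fraction. A rise with fresh nucleotides and polymerase means synthesis had stopped, so shorten the incubation or use less template. A rise with extra UDG, which is less likely, calls for more glycosylase. Also dilute a finished reaction fourfold. If the blank-corrected signal falls much less than fourfold, suspect detector saturation or an inner filter effect, and lower the gain or dilute before reading.

If the curve remains shallow, amplify first and develop a diluted aliquot with UDG and excess dye. Run unknowns at two or three dilutions, accepting only values that fall within the working range and agree after correction.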